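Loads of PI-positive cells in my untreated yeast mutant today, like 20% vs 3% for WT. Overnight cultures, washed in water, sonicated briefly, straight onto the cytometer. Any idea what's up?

My best bet is that the prep is damaging a fragile mutant, since both water and sonication can rupture cells that have weak walls. It could also be dying in stationary phase overnight.

Split one culture four ways, washing in water or in PBS with 1 M sorbitol, each with and without sonication. Run WT alongside, plus a heat-killed control for gating. Also add PI to unwashed cells and check them under the microscope.

If gentle handling brings the number down, keep the sorbitol, skip sonication and gate on singlets. If unwashed cells are already near 20%, the death is real, so compare log-phase cultures grown with and without sorbitol. Include an unstained mutant too, in case autofluorescence is pushing it over your WT gate.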